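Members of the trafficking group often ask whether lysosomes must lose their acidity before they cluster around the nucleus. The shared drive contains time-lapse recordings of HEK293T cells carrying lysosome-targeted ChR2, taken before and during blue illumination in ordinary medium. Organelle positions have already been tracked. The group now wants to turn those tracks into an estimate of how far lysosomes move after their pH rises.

Such recordings arise from opening a channel while V-ATPase keeps pumping. Despite conducting protons, ChR2 then acidifies lysosomes; it alkalinises them only with the pump blocked.

1. Withhold the estimate, because these tracks probably follow a fall in pH.
2. Record again with lysosomal NpHR3.0 and 594 nm light, because this chloride pump raises pH without inhibitors.
3. Verify the direction, since evidence is limited to one cell line. Coexpressed lysosomal pHluorin, imaged with dim 488 nm light, should brighten within three minutes.
4. Measure movement only in verified cells, remembering that voltage and other ions change too.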